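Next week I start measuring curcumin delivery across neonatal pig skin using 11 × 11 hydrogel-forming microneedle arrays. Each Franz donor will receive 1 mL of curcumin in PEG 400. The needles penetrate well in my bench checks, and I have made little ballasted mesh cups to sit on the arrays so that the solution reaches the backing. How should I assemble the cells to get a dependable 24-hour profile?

Leave out the cups. Loose weights can let needles escape before skin water swells them, and PEG 400 hardly swells them at all, so some cells may deliver no curcumin.

Fix the skin under a steel spacer ring about 0.5 mm thick and press the array in through its opening. Lay a rigid, open steel grid across both, clamp it between donor and receiver, and then add the solution. The grid maintains insertion while admitting liquid. That thickness is only a starting point, so check that pilot arrays finish swollen and embedded.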